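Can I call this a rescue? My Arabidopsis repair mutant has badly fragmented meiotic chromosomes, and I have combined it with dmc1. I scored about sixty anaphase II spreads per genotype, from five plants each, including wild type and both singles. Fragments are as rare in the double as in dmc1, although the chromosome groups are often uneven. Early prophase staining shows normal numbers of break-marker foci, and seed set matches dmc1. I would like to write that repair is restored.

**Best answer:** A broken chromatid can pass for a whole one while it remains attached to its sister, probably because cohesion keeps the pieces together. That makes claims of rescue unsafe when they rest on neat univalents in meiosis I, or on metaphase II cells, where centromeres are still joined.

Your counts come from anaphase II. The sisters have already parted, so that concern does not apply, and you can read your results at face value.

Go ahead with the ordinary comparison. Divide fragmented cells by scored cells for each plant, and compare the double with both singles, treating plants as replicates. Report fragment numbers and any bridges alongside those proportions. The uneven groups are expected, because univalents segregate randomly without DMC1, and they should not be counted as damage.

Your foci support break formation, so the clean figures are not simply due to an absence of breaks. Seed set at the low dmc1 level is also what full rescue predicts. Yes, you can write that removing DMC1 restores repair in your mutant.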